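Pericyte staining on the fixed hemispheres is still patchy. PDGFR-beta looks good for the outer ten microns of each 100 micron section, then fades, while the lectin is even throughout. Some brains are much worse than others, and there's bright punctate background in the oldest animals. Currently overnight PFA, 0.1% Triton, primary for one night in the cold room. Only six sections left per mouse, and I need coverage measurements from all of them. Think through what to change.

This looks like poor antibody penetration, since the much smaller lectin gets through evenly. I'd change permeabilisation and incubation first. Differences in fixation probably explain the variation between brains, and the puncta are very likely lipofuscin.

Test on spare, similarly fixed tissue, or on one section each from a good brain and a bad, old one, cut into pieces:

- For penetration, block and permeabilise overnight in 0.5% Triton with 5% serum from the secondary's host. Give the primary three days at 4°C in 0.3% Triton, free floating on a rocker, then the secondary overnight, with several hour-long washes after each. If signal still stays at the surface, try twice the primary concentration, as the outer tissue may be using it up.
- For fixation masking, compare with and without retrieval in 10 mM citrate, pH 6, at 80°C for 30 minutes. If the bad brain improves even at the surface, use retrieval for every mouse. Check that the lectin survives if it was perfused.
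- For lipofuscin, look at an unstained piece, where it will glow in several channels. Put PDGFR-beta in far red and apply TrueBlack or Sudan Black B after staining, avoiding detergent afterwards. Sudan Black can add far-red background, so check that in the pilot.

Judge the result by plotting vessel-associated PDGFR-beta intensity against depth. Once it's reasonably flat in the worst brain, stain three sections per mouse in one batch and keep the rest in reserve. Measure coverage blind, as the fraction of lectin-positive capillary area overlapped by PDGFR-beta, using a slightly dilated vessel mask to catch pericytes on the outer wall.

If penetration stays poor, try CD13, or measure a fixed band about 2 to 8 microns below the surface in every mouse, with extra fields to compensate. That may also rescue the sections you've already stained, provided the band is well labelled in the worst brains.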